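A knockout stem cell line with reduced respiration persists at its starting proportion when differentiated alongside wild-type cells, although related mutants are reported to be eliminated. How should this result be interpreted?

Taken at face value, it means that reduced respiration is not sufficient to cause elimination under these conditions. The related mutants may be lost through something this knockout lacks, such as a more severe defect, altered membrane potential or stress signalling. Before concluding that, I would consider three alternatives, in this order.

- The assay may not be producing competition. Run a known loser alongside, the most informative control, and confirm exit from pluripotency. Then try a lower density. In differentiating mouse ES cells, proline represses the ATF4 stress response that keeps losers alive, so crowding may protect them by depleting it. Results vary between labs, so check by comparing 10,000, 20,000 and 40,000 total cells/cm², with daily changes of medium containing about 0.2 mM proline.
- The defect may be mild or compensated. Measure respiration during differentiation in the same medium, since pyruvate, uridine and high glucose can support respiration-deficient cells. Test a second clone or acute depletion to exclude adaptation.
- The proportion may conceal something. Faster proliferation could offset increased death, or the wild-type comparator could itself be unfit. Compare absolute counts and cleaved caspase-3 in mixed and separate cultures, and confirm the genotype of the persisting cells.

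If a known loser is eliminated while independent knockout clones persist across densities in three differentiations, the result is a real and useful separation of respiratory deficiency from competitive fitness. The next step is then to compare the mutants directly for membrane potential, ATF4, p53 and mTOR activity, looking for what tracks with elimination.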